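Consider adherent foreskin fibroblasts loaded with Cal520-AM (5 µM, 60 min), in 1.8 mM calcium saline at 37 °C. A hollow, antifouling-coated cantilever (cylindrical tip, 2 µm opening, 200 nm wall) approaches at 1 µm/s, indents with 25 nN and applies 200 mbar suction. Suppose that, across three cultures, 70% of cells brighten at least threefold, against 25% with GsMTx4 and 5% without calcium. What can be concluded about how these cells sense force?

My first concern is whether the probe simply wounds the cells, since a tear would also give brightening that needs external calcium. The rim has an area of roughly 1.4 µm², so 25 nN exerts about 18 kPa. Suction of 20 kPa across a 1 µm radius could produce roughly 10 mN/m in an unsupported membrane cap, enough to approach rupture, although the cortex will bear much of that load. The coating should limit tearing through adhesion. Some injury is plausible, but to explain the whole result, GsMTx4 would have to prevent about two thirds of the wounds. The peptide does enter the outer leaflet and buffer tension, but inhibition of channel gating is a much likelier explanation for so large a drop. Injury could still account for some of the remaining 25%.

Next I ask what else the treatments do. Removing calcium can loosen adhesion and gradually drain stores, so the fall to 5% could overstate the role of influx. A brief exposure should leave attachment and stores largely intact, and GsMTx4 points the same way in normal calcium. Cal520 buffers calcium, and any DMSO or Pluronic used for loading can perturb membranes, but these are ordinary loading conditions shared by all groups. Deforming a dye-filled cell could also change its brightness, but that would persist without calcium, so it can explain only about 5% of cells responding.

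I conclude that these fibroblasts respond to combined indentation and suction mainly through calcium entry that depends on GsMTx4-sensitive mechanosensitive channels, possibly amplified by release from stores. Piezo1 is a good candidate, but GsMTx4 also inhibits other channels, so naming it requires a knockdown. The data do not separate indentation from suction, or bilayer tension from cytoskeletal force transmission. An impermeant dye in the pipette would show whether the residual responses reflect injury or incomplete inhibition.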